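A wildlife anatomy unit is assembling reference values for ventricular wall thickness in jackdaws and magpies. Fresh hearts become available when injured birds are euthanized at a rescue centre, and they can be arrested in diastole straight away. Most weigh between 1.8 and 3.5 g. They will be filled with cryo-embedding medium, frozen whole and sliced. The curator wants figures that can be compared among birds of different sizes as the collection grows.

A photographed thickness reflects the bird's anatomy, the fill, the angle and level of the cut, and the size of the heart. The procedure follows from controlling everything except the anatomy.

Filling matters most, because it decides whether a wall remains to be measured. An empty chamber may collapse, which suggests restoring its end-diastolic volume. However, the medium is mostly water and expands on freezing, just as the wall loses its stretch. This probably explains why the thin right ventricle can rupture with only one stroke volume inside, despite looking intact after injection. The goal is therefore merely to outline the cavity.

Predicted stroke volume is 0.175 × M^1.05 mL for heart mass M in grams. Give each ventricle half of this, about a third of the end-diastolic estimate, and draw off any surplus. The fill is 0.16 mL for a 1.8 g heart and 0.33 mL for a 3.5 g heart.

One half is an empirical starting point borrowed from other birds, so first freeze and cut expendable hearts of both species. Right wall splits or escaped medium call for a smaller fraction. Collapsed chambers call for a leak check before any increase. Then keep a single fraction for the collection.

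An oblique cut lengthens the path across a wall, so align the long axis before freezing. Section transversely every 500 micrometres, taking calibrated photographs on the holder to avoid distorting loose slices.

Thickness changes from base to apex, so a landmark is needed. Use the two most apical consecutive sections that still show the muscular right atrioventricular valve. Thickness also varies along a wall, so average ten spaced readings per free wall in each section, rejecting torn specimens.

Size is the remaining influence. A circle with the section's total area A has diameter 2 × √(A/π), and dividing thickness by this gives a dimensionless ratio. The catalogue should list it as a standardized value for comparison, which may differ from the living diastolic one.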